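When has an untreated sample already been treated? Glioblastoma cells grown with human platelet lysate can have their interferon signaling switched on by some unknown ingredient of that supplement. A compound that activates the same pathway then probably looks weaker than it is.

Likewise, directing a methylating enzyme to a methylation-dependent DNA element in *Nicotiana* leaves can leave its activity unchanged, probably because the leaf has methylated it first. In each case, the background appears to do the experimenter's job in advance.

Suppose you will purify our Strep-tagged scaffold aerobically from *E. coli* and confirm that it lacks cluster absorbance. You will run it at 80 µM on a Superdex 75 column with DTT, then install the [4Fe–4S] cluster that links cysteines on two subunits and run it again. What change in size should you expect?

The first run assumes an empty site, but anything that fills a site beforehand can conceal the effect of filling it deliberately. Our equivalent of the lysate or leaf is the expression host or buffer, which can supply colorless metals. You may see no change, and mistake a bridged pair for a preformed dimer.

Cluster-free scaffold can be wholly dimeric as purified, probably through a stray metal, although its apo form is a monomer. Assign the state only after these steps.

1. Strip overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0.
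2. Size stripped and untreated samples at matched concentrations. A shift to monomer implicates metal.
3. Replace the bridging cysteines with alanine and confirm folding. This mutant should be monomeric throughout.
4. Remove the chelator, reconstitute anaerobically overnight with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, and desalt. Look for partial conversion to colored dimer.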